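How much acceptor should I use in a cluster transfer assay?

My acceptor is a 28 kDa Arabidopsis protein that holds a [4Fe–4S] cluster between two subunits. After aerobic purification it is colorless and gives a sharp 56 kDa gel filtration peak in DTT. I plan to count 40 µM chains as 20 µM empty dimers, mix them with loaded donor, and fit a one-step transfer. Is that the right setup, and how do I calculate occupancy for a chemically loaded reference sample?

Establish that those empty dimers exist before you fit anything. A stray metal such as zinc can tie the cluster cysteines together without giving any color, and DTT can leave that link intact. Your true acceptor might be a monomer, in which case your planned assay could partly measure metal displacement.

1. Strip the protein in 100 mM dipicolinic acid with 25 mM MOPS, pH 7.0, overnight at room temperature. This matters most, and a quick EDTA wash may not do the job.

2. Run stripped and untreated samples at the same concentration on one calibrated column in degassed, reducing buffer. Movement to 28 kDa points to a metal bridge.

3. Change the bridging cysteines to alanine and check the fold by CD or NMR. Getting monomer with or without chelator locates the link. Delete any second cluster site separately to see whether the bridging site is enough.

4. Remove the chelator and make your reference anaerobically, using 5 mM DTT and up to a twelvefold excess of ferric chloride and sodium sulfide overnight. Desalt and rerun the column. Look for colored dimer and colorless leftover monomer, and allow for only about half converting. The mutant should stay monomeric.

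5. Assay iron and acid-labile sulfide promptly, since these clusters can decay within hours even without oxygen. If only dimers carry cluster, clusters per dimer = (bulk iron per two subunits)/(4f), where f is the fraction of protein in dimers. Subtract clusters at other sites to get bridging occupancy.

If the tests agree, use stripped monomer and include dimerization in your model. Your 40 µM chains can still hold at most 20 µM bridging cluster. If the dimer survives mutation and confirmed metal removal, a preformed dimer is reasonable.

The evidence for this artifact is limited and the metal is inferred, so get elemental analysis before and after chelation. Partner proteins could also change the state in cells.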